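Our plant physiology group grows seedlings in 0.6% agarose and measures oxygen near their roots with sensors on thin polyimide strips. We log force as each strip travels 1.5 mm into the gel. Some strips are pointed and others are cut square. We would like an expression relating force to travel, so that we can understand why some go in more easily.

Film the crack and measure withdrawal force before giving the slope a physical meaning. The reason follows from a rough force balance.

The load cell reads F = Ftip + fd, where d is actual penetration and f is friction per unit buried length. Before puncture, travel x only deforms the gel, giving slope Ki. Treating the gel as a spring afterward gives Ftip ≈ Ki(x − d).

Let r be the penetration gained per unit travel. The later slope is then Ke ≈ Ki(1 − r) + fr, so φ = Ke/Ki ≈ (1 − r) + fr/Ki.

A thin point cutting straight has r near one, and φ usually stays below about 0.3. A square end making conical cracks falls behind and compresses the gel, so Ke can be tens of times larger or more. Yet large f also raises φ, and one slope cannot determine two unknowns.

Obtain r and crack shape from video, staining with 2 mg/mL DiI in ethanol. Use withdrawal to gauge friction or adhesion, and average only within a mode. Laboratories report differing behavior, so test this picture in your growth medium.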